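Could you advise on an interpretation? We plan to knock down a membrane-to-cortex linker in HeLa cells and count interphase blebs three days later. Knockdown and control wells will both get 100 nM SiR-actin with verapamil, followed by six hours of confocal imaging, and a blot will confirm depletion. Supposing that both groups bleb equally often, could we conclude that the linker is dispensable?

Both of your groups will be seen through a reagent that attaches to the very structure under test. Such a reagent can shift the baseline and swallow a real difference, however evenly you apply it. Yeast researchers meet this when a tagged fragment, used to follow prion aggregates, erases a mutation's effect on aggregate size, possibly by attracting chaperones.

Your stain could likewise hide the knockdown, though by another route. If it makes the controls bleb, there may be little room left for an increase. Equal counts would then leave the linker's role open, and you might abandon a protein that matters.

SiR-actin can cause blebs and actin aggregates in HeLa cells at just your dose and duration, and with verapamil blebbing can start within an hour. Its tight grip on filaments is the probable reason. Switch to SiR-XActin, which binds about a hundred times more weakly. Give 0.5–1 µM two hours before imaging, with no verapamil and no wash. Then compare stained and solvent-only wells of both groups in transmitted light. They should agree before you trust a null result.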